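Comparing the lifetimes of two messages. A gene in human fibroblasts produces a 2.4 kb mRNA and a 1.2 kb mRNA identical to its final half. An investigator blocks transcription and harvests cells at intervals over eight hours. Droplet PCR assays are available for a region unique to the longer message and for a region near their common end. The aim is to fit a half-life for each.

Decay curves are only as good as the assignment of molecules to them. With routine hexamer priming, one long message can yield separate cDNAs, and its downstream piece is scored as a short message. The short form's curve then partly follows the long form's decay.

The remedy is continuous cDNA. Extract RNA gently, aiming for an integrity number above 9, and reverse transcribe in bulk with SuperScript IV and a single gene-specific primer just beyond the shared amplicon. This can preserve linkage over nearly 3 kb.

Partition the cDNA with under 20% of droplets occupied. Double positives represent long messages, while shared-only droplets represent short ones. Convert each fraction f to approximate copies with −ln(1 − f), correct for volume, dilution and input, and fit exponential decay. The half-life is ln(2)/k, where k is the decay constant.

Neither this workflow nor one-step RT-ddPCR is immune to apparent fragmentation, and their performance varies inexplicably between laboratories. Before fitting, test RNA of known integrity and confirm that knocking down the long message spares short counts. Real decay fragments retaining the priming site can still score as short.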